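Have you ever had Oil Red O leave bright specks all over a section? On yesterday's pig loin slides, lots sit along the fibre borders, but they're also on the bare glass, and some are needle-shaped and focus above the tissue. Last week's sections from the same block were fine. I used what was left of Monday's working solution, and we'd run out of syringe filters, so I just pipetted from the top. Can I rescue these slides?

Those specks are almost certainly dye crystals from old, unfiltered solution, since lipid wouldn't form needles or sit on bare glass. The slides may be rescuable for pictures, but I'd recut for measurements.

1. Soak off one coverslip in water or PBS and rinse gently.
2. If crystals remain, dip in 60% isopropanol for a few seconds, rinse in water and remount in aqueous medium. This can also strip dye from real droplets.
3. For new sections, make working solution that day, let it stand for 10 minutes and filter it. Filter paper works fine. Keep slides covered while staining, as evaporation causes more crystals.

Some border signal may be real adipocytes, so compare with last week's sections. If a blank slide still collects specks from fresh solution, replace the stock.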